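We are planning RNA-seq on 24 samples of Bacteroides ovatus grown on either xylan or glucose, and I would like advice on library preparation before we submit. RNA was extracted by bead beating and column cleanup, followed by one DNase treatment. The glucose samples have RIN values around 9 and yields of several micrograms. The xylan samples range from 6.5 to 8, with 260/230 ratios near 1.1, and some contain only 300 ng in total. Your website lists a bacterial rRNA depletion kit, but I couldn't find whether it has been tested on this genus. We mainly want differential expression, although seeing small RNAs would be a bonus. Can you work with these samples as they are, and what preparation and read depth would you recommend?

The glucose samples look ready, but I'd clean up the xylan samples first. Their low 260/230 suggests guanidine or polysaccharide carryover, and because quality tracks with carbon source, it could masquerade as differential expression.

1. Give all 24 a second DNase treatment and the same small-volume column cleanup, using the protocol that retains small RNAs. Allow for some loss, and practise on a plentiful sample.
2. Requantify by Qubit, rerun the traces and check for DNA by qPCR without reverse transcriptase. Aim for a 260/230 above 1.8, although dilute samples often read lower. RINs of 6.5 to 8 are usually workable.
3. Use rRNA depletion and a stranded, random-primed preparation, with equal input throughout, around 100 ng, and both conditions in each batch.
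4. Pilot two samples per condition, as I can't confirm the kit's performance on Bacteroides. If more than about 20% of reads are rRNA, consider probes designed against your strain.
5. Sequence 10 to 15 million read pairs per sample, at 50 to 100 bases, which is ample for differential expression.

Standard libraries lose most RNAs below roughly 100 to 200 bases, and your original column may already have removed them. If these matter, re-extract with a phenol-based method and make separate libraries. For any xylan culture you repeat, remove insoluble substrate with a brief slow spin before lysis.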